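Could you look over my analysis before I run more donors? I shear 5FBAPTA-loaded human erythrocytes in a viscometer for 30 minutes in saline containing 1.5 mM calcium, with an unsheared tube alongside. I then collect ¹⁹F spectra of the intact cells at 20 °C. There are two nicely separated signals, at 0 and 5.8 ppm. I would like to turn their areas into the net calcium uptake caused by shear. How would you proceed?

Integrating just those signals is customary, but it can miss roughly a third of the chelated calcium. That portion apparently sits in a protein–chelator–calcium complex too broad to see at 20 °C. Wash both samples in calcium-free saline, freeze and thaw them, and acquire relaxed spectra at 37 °C. Fit F (0 ppm), B (5.8 ppm) and the broad P (near 7.3 ppm). Multiply total chelator by (B + P)/(F + B + P), then compare the gains from time zero. The evidence is limited, so measure P in every sample and confirm that it grows with calcium plus ionophore.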